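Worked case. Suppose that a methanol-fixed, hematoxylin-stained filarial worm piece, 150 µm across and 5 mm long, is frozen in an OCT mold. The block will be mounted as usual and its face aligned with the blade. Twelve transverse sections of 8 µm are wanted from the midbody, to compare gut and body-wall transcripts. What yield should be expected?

A threadlike specimen may freeze at a small angle to the block around it. That is costly when a slice must contain its long axis, because the offset accumulates over millimetres and soon exceeds the diameter. Cut lengthwise, this piece would give no complete sections at about 1.7°, which is why such work benefits from re-embedding on OCT already cut flat.

These sections, however, cross the worm. The angle acts over only 150 µm, so a 2° tilt offsets opposite sides by about 5 µm and lengthens the profile by less than 0.1%. Each slice still passes through the whole body.

Expect twelve complete, nearly round profiles from about 100 µm of worm, barring ordinary cutting losses. Mount the molded block with the worm end-on to the cutting plane, align the face, trim to the midbody and collect the series.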